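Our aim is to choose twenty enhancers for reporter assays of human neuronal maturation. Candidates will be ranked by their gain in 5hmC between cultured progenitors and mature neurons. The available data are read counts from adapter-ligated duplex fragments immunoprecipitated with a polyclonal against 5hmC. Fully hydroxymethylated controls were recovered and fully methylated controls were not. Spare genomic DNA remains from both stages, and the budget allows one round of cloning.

The ranking will use new immunoprecipitations of fully denatured DNA, with input and IgG controls for each stage. We will discard regions not enriched over IgG, then order the remainder by the neuron-to-progenitor ratio of input-normalized signal. Strand separation sacrifices dyad information, which this ranking does not require.

The existing counts could send the wrong enhancers to cloning. An antibody can recognize hmC opposite mC or hmC but almost ignore it opposite C, even when plentiful. A site changing from hmC/C to hmC/mC would then gain signal without gaining any hmC. Both existing controls would still pass, because mC/mC remains poorly bound.

How widely this occurs is unknown, as the evidence concerns a single polyclonal and synthetic DNA. We will therefore titrate our lot against otherwise identical hmC/C, hmC/mC, hmC/hmC, mC/mC and C/C duplexes on cold native gels, calculating shifted/(shifted + free). The old counts will serve as supporting evidence only if hmC/C and hmC/mC bind comparably. No enhancer will be cloned on a gain seen solely in duplex DNA.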